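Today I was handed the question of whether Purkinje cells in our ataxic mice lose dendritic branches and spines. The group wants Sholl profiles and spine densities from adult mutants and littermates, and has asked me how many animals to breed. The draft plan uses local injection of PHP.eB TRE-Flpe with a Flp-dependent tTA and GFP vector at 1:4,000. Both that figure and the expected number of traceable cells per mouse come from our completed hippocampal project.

I cannot estimate animal numbers until I know the yield of traceable cells, and the hippocampal yield will not carry over. Labelling requires enough leaked Flpe to start the amplifier's feedback loop, and Purkinje cells need about 1:30 driver:amplifier. The draft supplies over a hundred times less, so I could breed a whole cohort and have almost nothing to measure.

A pilot therefore comes first. After matching stock titres, I will combine 3 µl amplifier with 1 µl tenfold-diluted driver and 1 µl twofold-diluted constitutive red marker. Flanking mixtures at 1:10 and 1:100 will differ only in driver. The amplifier stays concentrated because losing genomes per cell cuts activation disproportionately.

Three weeks after replicate 250 nl injections, I will score green cells among red Purkinje cells and count separable arbors near each site. I expect something like one in ten to light up, perhaps just one or two per section. That expectation has little evidence behind it, so I will check both genotypes and base the breeding request on my own usable cells per mouse.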